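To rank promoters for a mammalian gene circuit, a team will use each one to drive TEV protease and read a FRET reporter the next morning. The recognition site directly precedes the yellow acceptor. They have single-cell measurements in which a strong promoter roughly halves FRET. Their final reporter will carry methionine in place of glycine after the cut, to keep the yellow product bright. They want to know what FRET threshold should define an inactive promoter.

Keep glycine and place a charged spacer of around ten residues between the site and acceptor before setting any threshold.

Only intact reporter contributes FRET, so the ratio of corrected efficiencies, R = E(with protease)/E(without protease), approximates the surviving fraction. Here half survives even with a strong promoter, probably because the acceptor crowds the site. Under first-order kinetics, ln R is proportional to the cleavage rate. Scaling that rate by f scales ln R by f, giving a new residual of R^f. Methionine may slow cutting roughly tenfold despite its acceptance in vitro, turning 0.5 into more than 0.9. Strong promoters would then look inactive.

That factor is loosely established, so validate the redesign directly. Titrate protease and compare reporters at one subsaturating dose. Look for R near zero at modest doses, tight agreement among cells, and a calibrated donor-to-acceptor ratio near one, since the spacer can also preserve the yellow product. Then rank promoters below saturation and set the threshold from the spread of promoterless controls.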